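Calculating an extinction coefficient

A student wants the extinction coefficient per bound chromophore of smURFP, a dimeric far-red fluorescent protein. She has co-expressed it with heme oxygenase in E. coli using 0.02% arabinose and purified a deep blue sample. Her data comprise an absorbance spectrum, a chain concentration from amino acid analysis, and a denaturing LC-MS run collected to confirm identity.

The calculation requires the fraction of chains carrying biliverdin. Assuming one chromophore per dimer could make her coefficient two to three times too small, because strong induction may leave only a fifth loaded. Sum spectra across the elution of the empty (apo) and loaded (holo, +583 Da) chains, deconvolute, and calculate f = holo/(apo + holo), assuming similar ionization. Then ε = A/(f × chain concentration × path length). Remeasure f for every batch: tenfold less inducer can load most chains, and subsequent incubation with excess biliverdin can nearly fill both sites.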